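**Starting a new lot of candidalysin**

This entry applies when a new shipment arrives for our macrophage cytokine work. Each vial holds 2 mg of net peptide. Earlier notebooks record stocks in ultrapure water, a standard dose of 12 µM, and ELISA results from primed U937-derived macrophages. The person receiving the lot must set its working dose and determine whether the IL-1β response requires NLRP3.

1. Dissolve the powder directly in 604 µL of neat DMSO, giving 1 mM. This matters most, because water can leave stubborn microparticles that hide activity and provoke NLRP3 themselves.
2. Dilute 100× DMSO stocks 1:50 in serum-free medium, then add 50 µL per 50 µL well. This holds DMSO at 1%, so include a matching control to check tolerance.
3. Measure IL-1β and LDH after three hours at 0.1–10 µM. Select from the upward slope, usually near or beneath 1 µM, because our old dose may now be too cytotoxic.
4. View dilutions at 200× next to vehicle and a soluble peptide, since the eye can miss particles.
5. Spin 100 µL of stock for five minutes at 100 × g. Take off 80 µL, restore the remainder to 100 µL with the same solvent, and assay both against unspun stock in equal volumes. Activity that sediments indicates particles.
6. Give 2 µM MCC950 one hour before challenge, with nigericin as a control, and blot for 17-kDa IL-1β to confirm processing. Include a water stock, because outside results conflict and our cells need their own check. Inhibition of that stock alone points to an artefact.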